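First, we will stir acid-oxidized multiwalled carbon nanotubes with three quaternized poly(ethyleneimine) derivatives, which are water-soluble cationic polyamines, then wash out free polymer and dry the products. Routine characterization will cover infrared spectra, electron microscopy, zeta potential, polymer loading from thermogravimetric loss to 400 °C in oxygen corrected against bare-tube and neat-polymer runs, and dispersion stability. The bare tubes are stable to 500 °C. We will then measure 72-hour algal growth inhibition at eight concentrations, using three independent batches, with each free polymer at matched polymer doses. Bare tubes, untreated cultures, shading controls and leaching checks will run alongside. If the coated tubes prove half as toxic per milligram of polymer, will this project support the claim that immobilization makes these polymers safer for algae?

Nanotubes can shade algae, and polymer released from them can act as free toxicant. Shading controls, bare tubes and leaching checks cover both, and either effect would generally make the coated material look more harmful, so neither readily creates a false benefit. Settling could lower exposure, but dispersion stability is being measured, and reduced contact with cells is part of how immobilization might legitimately work. Eight concentrations and three batches should resolve a twofold difference if the batches are reasonably consistent.

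That leaves the denominator, since toxicity per milligram of polymer is only as accurate as the loading. Correcting against bare tubes and neat polymer accounts for surface oxygen groups and incomplete polymer burnoff, but assumes that each component behaves in the composite as it does alone. In oxygen, this may fail. Polymer burning directly on the tube walls releases heat and radicals, and residual salts can catalyze carbon oxidation, especially at defects left by acid treatment. Stability of bare tubes to 500 °C therefore does not establish that coated tubes survive to 400 °C. Any carbon lost early would be counted as polymer, and neither reference run would reveal it.

The error needed is not extreme. As an illustration, 100 mg of product containing 20 mg of polymer would appear to contain 40 mg if a quarter of its 80 mg of tubes also burned. The algae would receive half the stated polymer dose, and unchanged toxicity would appear to have halved. All three batches could share this bias, with every biological control behaving normally.

As planned, the project would not securely support the claim. Early tube combustion is a plausible risk rather than a certainty, but it could account for the entire effect. Measure loading independently by nitrogen elemental analysis of each batch, using the bare tubes as background and each neat polymer for conversion, before setting the matched doses. If the twofold advantage holds on that basis, it supports lower algal toxicity under the tested conditions.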